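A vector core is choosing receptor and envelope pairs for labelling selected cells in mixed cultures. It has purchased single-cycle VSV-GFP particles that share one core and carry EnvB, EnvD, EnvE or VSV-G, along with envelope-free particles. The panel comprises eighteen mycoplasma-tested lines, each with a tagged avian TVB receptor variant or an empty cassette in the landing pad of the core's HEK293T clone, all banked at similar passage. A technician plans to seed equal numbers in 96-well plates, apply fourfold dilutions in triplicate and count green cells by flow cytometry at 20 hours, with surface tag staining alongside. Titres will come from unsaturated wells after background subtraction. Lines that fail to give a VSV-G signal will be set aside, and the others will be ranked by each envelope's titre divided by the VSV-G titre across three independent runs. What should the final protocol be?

Dividing by the VSV-G titre works when the reference particle shares every step after entry with the test particle, and when its own entry is unaffected by the variable under study. Both conditions look sound here. The particles have one core, the lines derive from one clone with one integration site, and VSV-G enters through LDL receptor family members independently of TVB. The ratio should therefore remove modest differences in cell number and permissiveness. A line with no VSV-G signal has no usable denominator, so setting it aside is reasonable.

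Residual VSV-G from particle production could mimic receptor-mediated entry, but the envelope-free particles and empty-cassette line would expose that background. Human cells lack a functional receptor for these avian envelopes, making endogenous entry an unlikely complication. Poor surface display could make a good receptor look weak, but tag staining will identify such cases, and performance as actually expressed is what matters for labelling. Single-cycle particles and unsaturated wells deal with spread and multiple infection.

TVB belongs to the death receptor family, so variants retaining the cytoplasmic domain carry some risk of killing cells on envelope binding. This seems unlikely to overturn the ranking at low particle doses over 20 hours, and a pair that lost its green cells that quickly would deserve a low score as a labelling tool anyway. Stock potency also differs between envelopes, but it contributes a constant factor across lines. It leaves the receptor ranking for each envelope intact, while comparisons between envelopes describe the purchased preparations. The full matrix will also reveal the cross-reactivity that matters in mixed cultures.

The protocol should be run as proposed, with triplicate fourfold dilutions, flow cytometry and tag staining at 20 hours, and background-subtracted titres normalised to VSV-G across three independent runs.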